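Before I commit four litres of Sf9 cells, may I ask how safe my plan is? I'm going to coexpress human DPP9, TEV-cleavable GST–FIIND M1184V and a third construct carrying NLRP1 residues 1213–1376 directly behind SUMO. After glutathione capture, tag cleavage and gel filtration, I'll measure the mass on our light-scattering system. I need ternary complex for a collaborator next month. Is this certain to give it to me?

It is the established way to make this complex, and you should expect it to work, though only the mass measurement can vouch for a particular batch. With FIIND M1184V and DPP9 alone, Sf9 cells have too little free UPA. The proteins come off the beads and the preparative column together, then register as DPP9 dimer by SEC–MALS. Your SUMO–UPA construct fills that gap, because the cells trim off SUMO and leave UPA with its proper N-terminus.

Load 50 µl of your pooled fractions at 0.5–1.0 mg/ml on Superose 6. Don't be alarmed by a double peak, which is normal. Its leading part should be around 250 kDa, matching a DPP9 dimer with one FIIND and one UPA. If you see only 200 kDa, hold the shipment and check that SUMO–UPA was expressed and processed.

Outcomes do vary between labs, so put a small flask without the third virus through the same analysis to learn whether your system needs it. Infect the four litres with all three viruses, and send the material once it shows the heavier species.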